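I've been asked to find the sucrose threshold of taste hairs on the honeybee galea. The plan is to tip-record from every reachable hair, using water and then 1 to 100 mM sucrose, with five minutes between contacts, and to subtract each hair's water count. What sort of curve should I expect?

Adaptation is the obvious worry, but five minutes' rest should cover it. I'm less comfortable treating the solvent as nothing, because a control that mimics the treatment eats into its measured effect. At high doses, the "inactive" DNA control for an immune receptor blocker inhibits cells too, and the blocker seems feebler than it is.

If water excites some of these hairs, and sugar quiets that response while starting its own, I'd expect a flat or even negative start, then a late rise. I would underrate their sensitivity.

I can only suspect this in honeybees. In Bombus terrestris, though, hairs 4–6 fire more to water than hairs 1–3, with spikes inseparable from the main sugar neuron's. Solutes suppress that firing, defeating both subtraction and an additive position term, so thresholds should come from hairs 1–3. The numbering may not transfer. I'll map water responses by position, run a lactose series to see whether the background shifts, and fix the quietest positions for every bee before examining sucrose.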